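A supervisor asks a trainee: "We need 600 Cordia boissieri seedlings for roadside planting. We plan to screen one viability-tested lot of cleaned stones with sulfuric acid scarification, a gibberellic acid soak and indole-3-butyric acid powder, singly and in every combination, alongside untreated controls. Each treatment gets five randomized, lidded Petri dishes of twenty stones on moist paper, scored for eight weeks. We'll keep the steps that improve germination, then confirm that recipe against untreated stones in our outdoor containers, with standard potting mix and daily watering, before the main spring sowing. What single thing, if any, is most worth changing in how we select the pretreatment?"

I count eight treatments of 100 stones each, enough to see the large effects that matter for producing 600 seedlings. One viability-tested lot and randomized dishes take care of seed quality and position. Acid might injure embryos, but the factorial would show that as poorer germination. Eight weeks could miss stragglers, though a nursery wants prompt emergence anyway.

What does each stone carry into its dish? The acid is presumably rinsed off, and absorbed gibberellic acid goes with the seed wherever it is sown. The indole-3-butyric acid powder, however, sits on the outside. In a lidded dish it stays in a small film of water, against the emerging radicle, with nowhere to drain. In a container watered daily, it spreads, binds to the mix and leaches away. Auxin can encourage rooting at low exposure but strongly inhibits root elongation at high exposure, so the same dusting could look harmful on paper and be neutral or helpful in a pot.

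The dishes would likewise retain surface gibberellin and any soluble inhibitors released by the stones. I don't know how much those matter in this species, but the treatments could plausibly rank differently once there is drainage. Counting germination also gives no credit for better rooting, and no penalty for weak, spindly growth after gibberellin.

Would the outdoor confirmation rescue this? It compares only the chosen recipe with untreated stones. It would expose a winner that fails outdoors, but could never recover a useful step that the dishes had wrongly eliminated. More dishes would only measure that bias more precisely, whereas forty containers would take the same 800 stones.

The risk of discarding a good treatment because of the dish is real enough to change the plan. I'd run the full screen in the outdoor containers, with the standard mix and daily watering, and select on healthy seedlings per stone sown.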